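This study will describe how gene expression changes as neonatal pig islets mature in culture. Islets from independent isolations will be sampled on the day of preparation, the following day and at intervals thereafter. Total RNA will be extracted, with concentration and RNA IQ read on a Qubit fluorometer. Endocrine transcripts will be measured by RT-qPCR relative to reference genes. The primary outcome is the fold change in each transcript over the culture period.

Eligibility for analysis will be decided by electrophoresis before reverse transcription. IQ will not qualify a sample, because it can remain acceptable in RNA too fragmented to amplify well. Acinar cells carried through isolation are a likely source of RNase and are largely lost by day 3. Improving RNA quality could therefore be mistaken for increasing expression.

Acinar contamination will be recorded at every harvest. Material from days 0 and 1 will be considered degraded unless testing shows otherwise, since an RNA integrity number (RIN) of roughly 2 to 3 is expected at that stage.

All extracts will be run on a Bioanalyzer or TapeStation. We will class RIN of at least 7 as good, 5 to 7 as requiring caution, and below 5 as poor. Compared time points must also be similar in integrity. If neither instrument is available, we will require sharp 28S and 18S bands without smearing on a denaturing gel.

To check the threshold, raw reference-gene Ct will be plotted against RIN at equal RNA input. A delay of d cycles will be read as (1 + E)^d times less amplifiable template, where E is fractional primer efficiency. We will not assume that normalization removes this loss, as transcripts decay at different rates.

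Failing samples will be excluded or recollected. If entire early time points fail, the baseline will move to the first passing harvest, probably around day 3. Any indispensable early measurements will use short amplicons and be labeled exploratory.

The evidence against IQ is limited and offers no conversion to RIN. Before any future use of IQ alone, we will measure IQ, RIN and reference-gene Ct on the same islet extracts, ranging from intact to severely degraded.

The report will list RIN by day and all exclusions. Samples having only an IQ score will be described as of unconfirmed integrity.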